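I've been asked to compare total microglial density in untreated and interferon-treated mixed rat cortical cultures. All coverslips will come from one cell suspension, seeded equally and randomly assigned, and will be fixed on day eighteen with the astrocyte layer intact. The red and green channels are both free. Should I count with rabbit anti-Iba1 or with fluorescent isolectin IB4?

The usual worry would be variation between dissections, but both groups come from the same suspension, so I can put that aside.

What concerns me more is asking one stain to find a population whose members differ in state. Binding requires a specific feature, and members with little of it simply go unrecorded. I remember that antithrombin, used to detect a sulfate modification on sugar chains, recognises only some versions. Its signal can disappear while most of the modification is still there.

My equivalent of those unseen versions is the ramified microglia. In these cultures IB4 makes round, activated cells bright, but ramified ones can blend into a haze that probably comes from astrocytes. I would probably undercount the untreated coverslips most, and might credit interferon with adding cells that it had merely made visible.

So the total will rest on Iba1, which labels both forms. I'll start at 1:800 overnight at 4°C, titrate on untreated cultures until thin processes are distinct, and use a Cy3 secondary with a nuclear counterstain. In at least ten random fields, I'll count every nucleus inside an Iba1-positive body, whatever its shape. FITC-IB4 can go in the green channel, solely to tell me what fraction of those cells are round and bright.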